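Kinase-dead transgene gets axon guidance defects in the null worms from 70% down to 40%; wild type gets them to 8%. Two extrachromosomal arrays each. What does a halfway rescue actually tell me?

It suggests that the protein has both kinase-dependent and kinase-independent roles in guidance, but two arrays each can't establish that. The mutant gives about half the wild-type rescue, which doesn't mean that half the function is noncatalytic.

The first alternative is the arrays themselves. They vary in copy number and are lost mosaically, so a fully functional protein that is poorly expressed or missing from some neurons could give 40%. Next is residual activity, since some catalytic lysine mutants retain a little, and overexpression can make that enough. The mutation could also destabilize the protein, or excess inactive kinase could cause guidance defects of its own. Even a stable mutant can bind ATP poorly and lose noncatalytic functions, so the missing rescue needn't reflect lost catalysis.

Start by scoring each line separately, blind, against its array-negative siblings, with about 100 animals per group. Agreement between the two mutant lines is encouraging, but the line is your replicate, so I'd add at least two more per construct. A fluorescent tag on the kinase lets you compare levels and score only neurons that express it. Cross the mutant arrays into wild type as well to check for dominant effects.

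The best experiment is to make the kinase-dead mutation at the endogenous locus by CRISPR, ideally as two separate alleles, at the ATP-binding lysine and the catalytic aspartate. Either change can weaken ATP binding, though not in every kinase, so check by titrating ATP against purified wild-type and mutant proteins before attributing a defect to catalysis. Single-copy insertions at one site in the null background are a good fallback. Provided protein levels are normal and at least one mutant binds ATP at cellular concentrations, an intermediate phenotype with both alleles supports two roles. A null-like phenotype with both then suggests that activity is essential and the array rescue came from overexpression, while a wild-type phenotype with either inactive allele means that catalysis is largely dispensable.

For now, you can say that the kinase-dead transgene partially rescues, consistent with a kinase-independent contribution.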